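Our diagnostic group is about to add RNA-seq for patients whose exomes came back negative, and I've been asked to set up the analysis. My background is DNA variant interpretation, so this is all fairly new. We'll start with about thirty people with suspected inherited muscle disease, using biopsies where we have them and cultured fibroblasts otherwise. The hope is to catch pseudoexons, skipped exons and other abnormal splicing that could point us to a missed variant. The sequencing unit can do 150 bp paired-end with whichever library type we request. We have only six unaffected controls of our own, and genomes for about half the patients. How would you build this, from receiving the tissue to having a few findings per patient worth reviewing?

I'd use the DROP pipeline to find outliers, comparing each patient against all others of the same tissue. Patients with different causes serve as each other's controls, so your six needn't carry the analysis.

Snap-freeze biopsies, store them at -80°C, and check histology for fatty replacement. Aim for RIN 7 or above, and request stranded poly(A) libraries with about 100 million read pairs. Ribosomal depletion suits degraded samples better, but don't mix library types. Fibroblasts express many muscle genes poorly, so check your candidates in GTEx and consider MyoD conversion. A cycloheximide-treated culture (100 µg/mL for 4 to 6 hours) helps reveal transcripts lost to nonsense-mediated decay, but analyze those separately.

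Align to GRCh38 with two-pass STAR and GENCODE annotation, then confirm identity against the exomes. In DROP, run FRASER2 for splicing, OUTRIDER for expression, and the monoallelic expression module. You'll want at least 30 samples per tissue, preferably 50, so add external counts with matching annotation and similar library preparation. If a group remains too small, look for junctions present in one patient and nearly absent from the others and GTEx.

Start with an adjusted p below 0.1 and an absolute splicing change of at least 0.1, supported by five or more reads. Rank by neuromuscular gene panel, phenotype and reading frame, which should leave a handful each. Inspect genes with one known pathogenic allele regardless of thresholds, since decay can make a real event look minor. Include a few solved splicing cases to test your filters.

Review survivors in IGV, where a pseudoexon appears as two novel junctions flanking an island of intronic coverage. If both ends of a junction lie in similar repeats, check it with EASTR, since STAR can invent an intron by splitting an unspliced read between the copies. Repeat overlap alone is no reason to reject it, as real pseudoexons often arise in Alu repeats. Search the genome nearby for rare variants with SpliceAI, and check for structural variants. Without a genome, sequence the region directly, or order one if the only clue is low expression. Confirm by RT-PCR and segregation, then classify using the ClinGen splicing recommendations.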